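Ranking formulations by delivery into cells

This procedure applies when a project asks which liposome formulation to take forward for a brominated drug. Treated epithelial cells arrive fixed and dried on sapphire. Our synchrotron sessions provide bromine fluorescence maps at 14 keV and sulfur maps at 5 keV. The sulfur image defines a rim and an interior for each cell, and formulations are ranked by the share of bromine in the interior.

1. Photograph the chosen cells, and tune focus and dwell on others, so that you have an undamaged reference.
2. **Complete the bromine maps for all formulations before any 5 keV exposure.** Low-energy scanning can contract a cell despite fixation and drying. If sulfur goes first, drug on the rim can move into the region you call interior, and a formulation that merely sticks to cells could win.
3. Keep full spectra, because native zinc gives a boundary recorded together with the drug.
4. Collect sulfur last, as briefly as a clear edge allows, since contraction can occur within that scan.
5. Take new photographs, and look for smaller dimensions or distortion along the slow scan axis. Experience differs between laboratories, so you need to establish whether your cells are affected.
6. Fit the spectra, register on a fiducial and compare the zinc and sulfur edges. The fiducial corrects only drift.
7. Where the edges disagree by over a beam width or so, reduce the dose or draw the regions from zinc or the original photograph. Then calculate interior bromine divided by total bromine, and rank the formulations.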